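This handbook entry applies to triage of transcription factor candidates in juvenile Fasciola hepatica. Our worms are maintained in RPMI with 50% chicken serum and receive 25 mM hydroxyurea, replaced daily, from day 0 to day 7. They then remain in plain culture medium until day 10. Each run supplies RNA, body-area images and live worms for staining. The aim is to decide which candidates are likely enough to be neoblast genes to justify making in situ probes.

A full week at 25 mM is long and strong enough that proliferation may still be suppressed on day 10, despite renewed growth. Requiring expression to rebound could therefore reject the right genes.

1. Collect treated and untreated worms on days 7 and 10, because age itself can alter expression.
2. Pulse separate worms from every group with EdU for the final 24 hours. Continuous labelling also marks descendants, and body area cannot report current proliferation.
3. Measure nanos and argonaute beside each candidate, dividing by same-day controls. These markers set the expected decrease, which need not match the EdU decrease.
4. Make probes for candidates that fall and remain low with both EdU and the markers. A lone rebound more likely reflects growth or relief from drug stress.
5. Require rebound only where labelling returns. To seek such conditions, pilot lower doses, shorter exposures and longer washouts.

Support for non-recovery is slender, and the transcript response is inferred, so let each run's EdU counts decide.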